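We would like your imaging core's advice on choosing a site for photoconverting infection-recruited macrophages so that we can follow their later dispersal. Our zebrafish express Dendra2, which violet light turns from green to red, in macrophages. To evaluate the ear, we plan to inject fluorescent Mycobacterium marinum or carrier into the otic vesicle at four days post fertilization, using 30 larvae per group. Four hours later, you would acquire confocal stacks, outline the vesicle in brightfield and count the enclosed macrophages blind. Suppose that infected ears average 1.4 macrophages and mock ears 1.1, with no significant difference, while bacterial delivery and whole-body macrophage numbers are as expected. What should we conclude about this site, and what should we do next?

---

Those counts would say that few macrophages are inside the vesicle at four hours. Whether that makes the ear a poor site depends on how else the numbers could arise.

Failed injections or a shortage of macrophages would do it, but your delivery and whole-body checks exclude both. A wound response to the needle could mask the effect of infection, yet that should give high counts in both groups, and yours are near one. More larvae might make the difference significant, but an extra 0.3 cells per ear would still leave you almost nothing to photoconvert.

Timing is harder to dismiss, since four hours may be early for a response to mycobacteria. So is the counting boundary. From general anatomy, the ear at four days is a fluid-filled chamber enclosed by a tight epithelium, and macrophages must approach through the tissue outside it. Signals from an infected ear could draw many cells to that wall while few cross it. A brightfield outline of the vesicle would exclude all of them, and blind counting would not reveal the omission. Strong recruitment around the ear and no recruitment at all could therefore both give 1.4 against 1.1.

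That distinction matters because you need cells that were recruited by infection and can be reached with violet light. They do not have to be in the lumen. I think accumulation just outside is a substantial possibility, although these counts cannot demonstrate it, and it can be checked without new fish, so it comes ahead of a time course or another site.

We would draw no conclusion against the ear yet. Our next step would be to recount the same stacks, still blind, in a fixed three-dimensional margin around the vesicle, say 50 µm, chosen before comparing groups and allowed for when we frame the images. If infected larvae show a clear excess there over mock larvae, keep the ear and photoconvert that surrounding population. If they do not, image at a later time before giving up the site.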